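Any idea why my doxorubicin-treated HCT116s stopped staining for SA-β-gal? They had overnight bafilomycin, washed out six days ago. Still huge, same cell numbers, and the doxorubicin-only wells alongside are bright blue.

Most likely the bafilomycin has left their lysosomes short of active β-galactosidase, and the cells are still arrested. Even an overnight pulse can nearly abolish staining for a week or more after washout, probably through lasting disruption of this lysosomal enzyme. Your blue neighboring wells clear the staining mix, and stable numbers of huge cells argue against killing or overgrowth.

On spare or repeat wells, with doxorubicin-only cells alongside, I'd check the following:

- Give 10 µM EdU for 24 hours and stain for p21. Enlarged, EdU-negative, p21-high cells are still arrested, whatever their color.
- Measure DNA content with propidium iodide. Similar numbers of cells above 4C per well suggest the polyploid population has persisted.
- Run X-gal at pH 4.0 as well as 6.0. Weak staining at both points to a general loss of active enzyme.

Don't take bright LysoTracker as recovery, because it can rebound while β-gal staining is still absent.

The less likely possibility is that some cells are starting to escape. Doxorubicin-treated HCT116s can produce small dividing progeny while the giant cells persist, so keep a well for another two weeks and watch for colonies.

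Recovery time is uncertain, so next time stain before bafilomycin and at about one, three, six and ten days after washout. If you only need it for autophagic flux, use 100 nM for 2 to 4 hours in separate wells. If the overnight treatment is the experiment, leave SA-β-gal out of your senescence score in both arms and rely on size, EdU, p21, lamin B1 loss and regrowth.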